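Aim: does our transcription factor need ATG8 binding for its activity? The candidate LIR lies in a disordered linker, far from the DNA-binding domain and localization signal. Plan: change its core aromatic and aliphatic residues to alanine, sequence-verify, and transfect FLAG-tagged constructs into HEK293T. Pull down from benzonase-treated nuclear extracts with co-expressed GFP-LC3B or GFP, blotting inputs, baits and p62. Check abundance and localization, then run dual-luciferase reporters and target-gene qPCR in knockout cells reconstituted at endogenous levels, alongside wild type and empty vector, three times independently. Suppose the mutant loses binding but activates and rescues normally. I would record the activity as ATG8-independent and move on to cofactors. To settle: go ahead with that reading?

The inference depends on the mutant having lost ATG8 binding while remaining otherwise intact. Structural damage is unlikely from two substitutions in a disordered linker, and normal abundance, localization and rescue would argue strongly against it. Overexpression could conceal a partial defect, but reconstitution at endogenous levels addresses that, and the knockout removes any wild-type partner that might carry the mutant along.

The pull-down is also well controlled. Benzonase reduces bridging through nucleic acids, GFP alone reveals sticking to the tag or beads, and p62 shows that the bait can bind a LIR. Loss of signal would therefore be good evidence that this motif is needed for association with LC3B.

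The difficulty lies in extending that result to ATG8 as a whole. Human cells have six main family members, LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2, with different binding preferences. Must two substitutions that defeat LC3B also defeat the other five? The core residues fill two conserved pockets, but neighbouring residues can contribute too, and the surfaces they touch differ among paralogs. Where those contacts are strong, the mutated motif might still bind. The other paralogs remain available in the reconstituted cells, so one could support transcription in place of LC3B. Normal rescue would then look exactly like independence, without even showing that this LIR is dispensable.

The reading should therefore wait for two additions. Build a deletion of about ten residues covering the core and its C-terminal flank, which a disordered linker is likely to tolerate. Then compare wild type and both mutants in pull-downs with all six paralogs. The alanine mutant may prove sufficient, but only a mutant that loses every interaction seen with wild type can settle the question. If that mutant still activates and rescues normally, move on to cofactors.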